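The mice commonly used to test dengue drugs lack receptors for interferon, an immune alarm signal. A compound that protects normal cells can fail in them, possibly because it needs that signal to work. A useful candidate may thus be discarded.

Sleep researchers face something similar. One stock of mutant worms rests for a normal-looking total time, until breeding with ordinary worms removes the background that hides its deficit. In both cases, the choice of strain can supply the answer.

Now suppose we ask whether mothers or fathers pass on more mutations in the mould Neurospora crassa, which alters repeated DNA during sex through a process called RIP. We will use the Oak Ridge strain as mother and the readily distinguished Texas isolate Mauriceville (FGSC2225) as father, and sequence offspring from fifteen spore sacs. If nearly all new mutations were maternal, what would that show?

Each parental role is represented by a single stock, whose quirks will look like consequences of that role. The father, like the mouse or worm, may be unusual before the experiment begins. If he cannot perform RIP, we would discover a spurious maternal bias.

As it happens, Mauriceville largely cannot, probably because a gene called rid is faulty. Its genome collects about 5 mutations per sexual cycle while proficient strains collect about 135, and a capable mate does not make up the difference. To test the idea, establish each strain's competence separately, leave deficient genomes out of the typical rates, and cross two proficient strains in both directions.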